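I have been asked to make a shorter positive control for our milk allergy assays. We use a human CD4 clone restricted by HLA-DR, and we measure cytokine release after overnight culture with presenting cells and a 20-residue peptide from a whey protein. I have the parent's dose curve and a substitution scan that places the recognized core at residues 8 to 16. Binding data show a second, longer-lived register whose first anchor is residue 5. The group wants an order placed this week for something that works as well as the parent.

My first thought is to start at residue 6. That is P-2, two positions before my P1, so it keeps the conserved backbone hydrogen bonds and drops the rival anchor. But native residues further out can contribute severalfold to potency, and I could lose more by cutting them than I gain by removing the other register. Its slow dissociation doesn't establish that it competes. If my own register's rate was measured with trimmed flanks, it may also look less stable than it is.

So here is my plan.

1. I'll start at P1 minus four, which is residue 4, and keep residues 4 to 7 native. The rival anchor stays unless removing it proves helpful, since this assay doesn't require a single register. Had it been upstream of residue 4, it would already be gone, with no reason to chase its other anchors.
2. I'll leave the core alone, because stronger anchors can improve binding while spoiling recognition.
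3. I'll order versions starting at 4, 5 and 6, all with the parent's C-terminus and terminal chemistry.
4. I'll add a version starting at 4 with glycines at 4 and 5, to separate length from side chains. It is only a control, as glycines can be expected to replace just part of the native contribution.
5. I'll titrate them all beside the parent and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose).
6. I'll accept a shorter version only if both EC50 and maximum hold across repeated experiments. If disrupting residue 5 improves activity, I'll suspect real competition.

The evidence for this default comes from one mouse allele and mainly one epitope, and it doesn't separate P-3 from P-4. Our clone may tolerate less flank, which the titration will show. Until then, my choice is residues 4 to 20.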